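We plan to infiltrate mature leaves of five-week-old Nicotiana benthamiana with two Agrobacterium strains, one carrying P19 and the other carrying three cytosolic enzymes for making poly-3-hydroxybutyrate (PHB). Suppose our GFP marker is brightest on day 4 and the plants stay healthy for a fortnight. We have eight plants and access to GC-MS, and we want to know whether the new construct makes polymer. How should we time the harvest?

Most people would pick the leaves when GFP is brightest. To see why that can fail, write down what the assay measures:

PHB at harvest = all PHB made so far − any PHB lost.

Fluorescence tracks the reporter protein present now, whereas polymer is a running total. That total rises whenever synthesis exceeds loss, so a stable product can peak after its enzymes do. GC-MS registers it only above the detection limit. A day-4 blank therefore fits both an inactive construct and a working one, and cytosolic PHB can indeed be undetectable on days 3–5, although the evidence is thin.

The equation cannot supply a harvest date. What gives quantifiable PHB in practice is re-infiltrating the same leaves on day 5 with an identical mixture and harvesting on day 13. Either the extra time or the second dose may be responsible, so keep both.

Since timing may vary between constructs, sample on day 5 too. Unless PHB is quantifiable then, re-infiltrate the remaining leaves and your pathway-free controls, and judge the construct on day 13.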